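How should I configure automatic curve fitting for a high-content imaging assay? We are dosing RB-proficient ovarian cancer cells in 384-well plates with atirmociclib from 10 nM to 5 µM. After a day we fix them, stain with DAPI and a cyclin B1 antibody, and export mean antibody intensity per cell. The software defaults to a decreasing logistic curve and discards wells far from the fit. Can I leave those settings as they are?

Turn off outlier rejection and allow the curve to rise again. At a few micromolar, atirmociclib may reach CDK1 or CDK2, trapping some cells in G2/M with abundant cyclin B1. Your defaults could discard that real signal or distort the potency estimate.

Use integrated DAPI intensity to plot DNA content at each dose, and estimate potency only through the range producing G1 accumulation. Brighter wells with more 4N cells and no growth recovery suggest additional targets. That explanation remains correlative, so check whether RB-deficient cells also respond at those concentrations.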